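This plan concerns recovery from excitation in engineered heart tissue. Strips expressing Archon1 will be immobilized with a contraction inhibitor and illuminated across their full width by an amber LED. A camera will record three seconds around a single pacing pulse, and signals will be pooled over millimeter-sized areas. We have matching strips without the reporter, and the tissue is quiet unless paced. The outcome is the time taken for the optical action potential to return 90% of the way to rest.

A sinking baseline would make repolarization appear early, so drift correction will precede all timing measurements. Archon1's endurance in laser-excited cells offers no assurance for LED-excited bulk tissue, where background contributes to a dim signal. We will provisionally expect a decline of several percent per recording. That estimate comes from scant brain-slice evidence and must be checked in these strips.

Each area will be recorded unpaced, with identical light and duration. Before any filtering, we will document resting brightness, absolute decline and 100 × (F_start − F_end) / F_start. Reporter-free strips, imaged through the same optics, will show how much the cells and matrix fluoresce and fade.

Repolarization time will be read from (F_paced − F_unpaced) / F_rest. To validate this, we will substitute a second, independent unpaced recording for the paced one and look for a flat result. Because our endpoint lies only 10% of the peak above rest, we will withhold it wherever the residual approaches that level, however clear the upstroke looks.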